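In short-read RNA-seq, STAR and HISAT2 report spurious introns between nearby similar repeats. These junctions can have canonical motifs, recur across samples and even be annotated. If you rely on the usual motif, overhang and read-support checks, some can enter your assemblies and make one group look richer in novel splicing.

The burden is uneven. In human cortex, suspect junctions account for roughly 7% of spliced alignments after rRNA depletion, five to eight times the share after poly(A) selection. The share is also far higher in maize pollen than in leaf, and several times higher in methylation-free Arabidopsis than in wild type.

The likely explanation is that an unspliced repeat read with a few mismatches scores better when split between two copies. Repeat-rich nascent RNA and transposon RNA may explain the differences between libraries.

Run EASTR on each sample after alignment. It compares 100-base windows around the two splice sites, counts genomic copies of the similar sequence, and removes alignments at suspect junctions. With StringTie2, expect about 5–20% fewer unannotated introns in human cortex, usually with a small gain in reference transcripts. In maize and Arabidopsis, expect a few percent fewer, at a cost of up to a few dozen reference transcripts per assembly. Adjusting aligner parameters does not give the same gains. EASTR can also screen a guide annotation, though a benefit to assembly is not established.

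Save the flagged list, since some entries could be real splicing. If one matters to you, realign its reads end-to-end without splicing. If they fit a repeat copy with only a few differences, they cannot establish the junction, so leave it out. If they fit only when spliced and reach unique sequence on both sides, keep it as a candidate, check genomic DNA for a deletion, and seek confirmation in direct RNA reads.

For other tissues, species or short-read spliced aligners, run EASTR on one sample per group and inspect what it flags to decide whether to filter. Junctions whose flanks do not resemble each other pass this screen and still need the ordinary checks. Unspliced alignment, as in ChIP-seq, needs no screen.

When comparing groups, report each group's flagged fraction and recount distinct junctions after filtering, because an excess of false junctions is not extra splicing even if it reflects real repeat expression. Above all, screen junctions by flanking similarity and genomic copy number before you assemble transcripts or interpret splicing.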